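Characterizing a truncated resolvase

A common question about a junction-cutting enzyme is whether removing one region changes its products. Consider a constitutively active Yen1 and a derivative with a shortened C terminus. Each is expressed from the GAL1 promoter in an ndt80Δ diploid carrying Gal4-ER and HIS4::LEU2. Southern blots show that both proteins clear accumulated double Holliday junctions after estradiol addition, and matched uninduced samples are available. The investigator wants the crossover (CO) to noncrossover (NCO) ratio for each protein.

The essential requirement is that background product formation has ceased before either protein is induced. Deleting NDT80 blocks meiotic progression but allows continued double-strand breakage, which supplies new NCOs. An induced nuclease probably cleaves their precursors as well as mature junctions. Subtracting uninduced values therefore undercounts its NCOs, and an unbiased enzyme can appear to make almost nothing but COs. Removing Sgs1 throughout meiosis is no remedy, since normal crossover-designated junctions then form inefficiently.

Prepare both strains with REC104-FRB in an RPL13A-FKBP12 fpr1Δ tor1-1 background. Sporulate them until Zip1 staining shows that 80–85% of cells are fully synapsed, usually at seven hours. Give half of each culture 1 µg/mL rapamycin to deplete nuclear Rec104, and give the remainder vehicle. Breaks take roughly an hour to approach background, an interval that should be established beforehand.

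At about eight hours, take a baseline sample and split every culture again, adding 4 µM β-estradiol or vehicle. Continue sampling through twelve hours. Quantify junctions in psoralen-crosslinked DNA cut with XhoI, and quantify products as percentages of lane signal in DNA cut with XhoI and NgoMIV.

Inspect the controls first. NCOs should continue to accumulate without either drug, whereas rapamycin alone should hold junctions, COs and NCOs steady. Continued drift calls for a check of depletion and later induction. Two-dimensional gels should reveal mainly interhomolog double junctions that disappear upon induction.

For each culture receiving both drugs, calculate:

R = (final CO − baseline CO) / (final NCO − baseline NCO)

Unbiased resolution gives R near one. For reference, Cdc5 induction should give CO bias in mus81Δ cells and roughly equal products in mlh3Δ cells, provided that its expression is comparable.

Duplicate measurements at one hotspot can reveal a large effect of the truncation, but not a subtle one. They describe action on accumulated junctions rather than a role in unperturbed meiosis.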